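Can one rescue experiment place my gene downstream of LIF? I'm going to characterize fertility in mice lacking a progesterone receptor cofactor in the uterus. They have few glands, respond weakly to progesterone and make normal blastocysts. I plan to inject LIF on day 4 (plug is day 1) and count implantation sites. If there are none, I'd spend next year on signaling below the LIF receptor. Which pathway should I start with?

Test the timing before choosing a pathway. A gland-deficient uterus can approach receptivity a day late, so that LIF fails on day 4 yet restores attachment on day 5. Weak progesterone responses may not predict this, so compare day 4 LIF, day 5 LIF and vehicle. Score blue dye sites on day 6 and flush horns without sites. If vehicle mutants attach well, attachment needs no added LIF. Otherwise, keep day 4 if it works, or choose day 5 if it beats both. If neither works despite blastocysts being present, confirm LIF activity and consider induced diapause before pursuing downstream signaling.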